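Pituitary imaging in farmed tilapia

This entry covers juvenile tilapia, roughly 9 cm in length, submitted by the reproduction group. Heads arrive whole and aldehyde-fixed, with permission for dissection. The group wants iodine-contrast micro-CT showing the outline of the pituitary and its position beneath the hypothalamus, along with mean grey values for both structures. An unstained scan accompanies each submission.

These heads still contain their lenses, a short distance from the targets. Once loaded with iodine, lenses cause beam hardening that may depress nearby grey values.

1. Before staining, moisten the head and incise each eye slightly at the corneal border. Do this even if the supplied scan is flawless, because the artefact develops with iodine uptake.
2. Free each lens from its suspensory ligament and accommodatory muscle, and withdraw it without traction. This removes an error that air and water standards cannot correct.
3. Retain the eye cups and leave the skull unopened. This preserves the position of the brain, and stain will still get in.
4. Stir in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v) at room temperature. Exchange it daily, because tissue depletes it.
5. Allow about four days, scanning at each exchange until both targets are distinct. Pituitary timing needs confirming locally.
6. Review the orbits for streaks before reporting values. The evidence behind this precaution is slim, and the magnitude of the error is unknown.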